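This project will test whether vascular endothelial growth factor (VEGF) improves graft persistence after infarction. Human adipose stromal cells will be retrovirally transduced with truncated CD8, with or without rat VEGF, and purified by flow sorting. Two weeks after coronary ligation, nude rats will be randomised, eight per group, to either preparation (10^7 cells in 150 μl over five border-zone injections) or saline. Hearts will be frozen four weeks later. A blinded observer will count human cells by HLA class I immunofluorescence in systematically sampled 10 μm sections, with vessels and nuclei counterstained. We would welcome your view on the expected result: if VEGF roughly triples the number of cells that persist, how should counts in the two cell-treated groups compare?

The count will track persistence if enough cells are sampled and each is equally detectable in both groups.

Scarcity is the first concern, since most injected cells are lost. At a rough persistence of 0.1–1%, each control graft would retain 10,000–100,000 cells. Spread through about 5 mm, or 500 sections, that gives roughly 20–200 cells per section, against 60–600 with VEGF. Survival would have to be around a hundredfold lower before sparse counts dominated.

Crowding could compress the difference if neighbouring HLA-positive outlines merged. However, a few hundred cells divided among several deposits remain countable by their nuclei, and nuclei cut by sectioning inflate both groups similarly.

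Unequal staining is also possible, because HLA class I responds to inflammation. Erasing the effect would require two thirds of otherwise detectable VEGF cells to become invisible. That is unlikely for a constitutive antigen scored as present or absent, and detection does not depend on continued retroviral expression.

The VEGF group should therefore show roughly three times as many human cells as the CD8-only group, with appreciable scatter between hearts from injection retention. Saline hearts should show essentially none.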